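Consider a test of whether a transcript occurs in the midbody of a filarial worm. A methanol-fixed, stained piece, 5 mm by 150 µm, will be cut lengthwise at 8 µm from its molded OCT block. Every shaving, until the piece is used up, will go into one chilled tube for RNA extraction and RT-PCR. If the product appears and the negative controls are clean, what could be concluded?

The specimen is long and fine, and only its block is aligned, so it may well meet the blade at an angle. Such an angle redistributes material among slices. This does harm when individual slices must represent the full length, as in spatial mapping, where the worm is best re-embedded on a bed cut flat on the chuck.

In this test, all the slices are reunited. A level worm and a tilted one deliver the same tissue to the tube, so orientation cannot change the answer.

The block should be mounted and cut in the ordinary way. A positive result would show that the transcript is present somewhere in that midbody piece, without identifying the tissue that contains it.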